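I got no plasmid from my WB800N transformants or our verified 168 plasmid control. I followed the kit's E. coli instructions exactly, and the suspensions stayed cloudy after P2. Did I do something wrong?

The E. coli protocol is missing a step that Bacillus needs, which is lysozyme. P2 alone barely opens its thick cell wall. The cloudiness and failed control both point to poor lysis, so your transformants may be fine.

For the next prep, make these changes:

- Harvest about 5 mL of selective culture in late exponential phase, around OD600 1 to 2, since old cultures are harder to lyse.
- Resuspend fully in 250 µL of P1 with freshly added lysozyme at 2 to 5 mg/mL, and incubate for 30 minutes at 37 °C.
- Add P2 and look for the suspension to turn clearer and viscous. Keep this step under five minutes.
- Include the optional PB wash, if supplied, to remove nucleases, and elute in 30 µL of warm buffer.

Try the 168 control first. If it stays cloudy, halve the cells, use fresh lysozyme and check P2 for precipitated SDS, which redissolves at 37 °C.

Yields are often low even with good lysis. If there's too little of a shuttle vector for a digest, transform 5 µL into E. coli and digest several preps from that, though this is weaker evidence of free plasmid. Don't rely on PCR of the eluate, because WB800N has chromosomal bla, ColE1 and cat sequences that can amplify and also let vectors integrate. If the control now yields plasmid but a well-lysed transformant doesn't, pick other colonies.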